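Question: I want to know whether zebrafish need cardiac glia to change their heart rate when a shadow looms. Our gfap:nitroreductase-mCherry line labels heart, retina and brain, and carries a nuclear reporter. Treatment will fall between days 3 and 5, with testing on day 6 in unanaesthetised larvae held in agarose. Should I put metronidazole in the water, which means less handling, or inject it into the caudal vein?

Best answer: Anaesthetic effects on heart rate are the usual worry, but your larvae will be tested awake. More important is that several tissues share the same susceptibility, and your options differ in which tissue the drug reaches first. Prolonged immersion exposes them all. A small, concentrated delivery can act strongly on the first thing in its path, then become too dilute to do much elsewhere.

Here, a bath puts retinal and brain glia at risk. A larva that sees the shadow poorly may fail to respond, and you would blame its heart. A caudal vein bolus passes through the heart before dispersing, which probably explains why the two methods behave differently.

I would inject. That route can ablate cardiac cells with no detectable retinal depletion, despite the shared transgene. Don't be put off by the roughly hundredfold dilution across the body, which can understate cardiac exposure, or by the drug's ability to enter nervous tissue, which says little about how much arrives.

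Pilot the dose and single versus daily injections against matched vehicle, and take the lowest exposure that depletes the heart. Measure background-subtracted mCherry in heart and retina on day 6, lowering the dose if both fall. Partial retinal loss remains possible, and your assay depends on vision, so check that the retinal confidence interval excludes a loss that would matter, and inspect the brain directly.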